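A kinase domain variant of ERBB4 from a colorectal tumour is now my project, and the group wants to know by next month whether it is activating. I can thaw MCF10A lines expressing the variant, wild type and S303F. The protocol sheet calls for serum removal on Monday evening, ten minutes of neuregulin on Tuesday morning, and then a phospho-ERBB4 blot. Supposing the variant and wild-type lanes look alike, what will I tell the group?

The detail that matters is that these MCF10A cells would be deprived for only one night before their pulse. On that schedule even S303F looks like wild type, as does the activating kinase domain variant L798R. Similar lanes on Tuesday would let me say only "undetermined".

Both of those variants separate from wild type after eight days without EGF, and I have time for that. I will thaw the earliest matched vials and move all three lines into EGF-free medium with 10% serum, plus or minus 50 ng/mL neuregulin-1β. Parallel wells of 2,000 cells will give me day 8 over day 0 viability, relative to wild type.

On day 8 I will blot for phospho-ERBB4, total ERBB4 and actin. A higher phospho/total ratio than wild type would support a more active receptor, while both bands rising together would suggest more of it. If my variant stays level and S303F rises, I will tell the group "not detected in this model". If neither rises, I will thaw new vials and repeat.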